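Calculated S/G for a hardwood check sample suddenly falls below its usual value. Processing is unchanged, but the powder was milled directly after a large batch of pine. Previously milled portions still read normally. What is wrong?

The powder has almost certainly picked up pine from the mill. Pine lignin is nearly all guaiacyl, so carryover adds G without adding S. Your earlier portions still read normally, which largely clears the instrument and the calculation.

It doesn't take much. For a hardwood with 22% lignin and an S/G of 2.0, including 5% pine at 28% lignin brings the ratio down to about 1.7. In a 1 g portion, that is only 50 mg, which can easily lodge behind a screen or around a seal.

To confirm it, dismantle and clean the mill, then grind fresh check material and run it alongside the suspect powder and an old portion. Vacuum and brush the chamber, blades, screen and collector, or the jar, balls and gasket, then wash the removable parts, rinse with ethanol and dry fully. Grind and discard a little spare hardwood first. A normal result after cleaning points to carryover. For direct evidence, measure mannose in the suspect powder, since pine has roughly 10 to 12% mannan against 1 to 3% in most hardwoods, although slight contamination may be hard to resolve.

If the fresh portion still reads low, repeat it on a mill that hasn't handled pine. The other possibility is that the long run left the mill hot. Harsh ball milling can cleave lignin ether bonds and lower apparent S/G, particularly by solids NMR. Suspect that if mannose is unchanged, and use a cool mill with rest intervals.

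Discard the affected powder as a check sample rather than trying to correct its value. Flag everything else milled after the pine and plot those results in milling order, because carryover is usually worst in the first sample and fades afterwards. Remill affected samples from the original stock. In future, grind hardwoods before softwoods or keep separate jars and screens, and include a freshly milled check in each batch, since stored powder would have missed this.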